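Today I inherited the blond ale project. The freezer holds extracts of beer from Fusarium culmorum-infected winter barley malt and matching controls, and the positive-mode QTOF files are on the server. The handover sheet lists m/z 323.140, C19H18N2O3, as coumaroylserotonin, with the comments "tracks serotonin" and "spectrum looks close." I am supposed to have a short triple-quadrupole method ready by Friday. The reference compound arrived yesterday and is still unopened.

My first impulse is to infuse the reference and accept its best transition. But nothing on that sheet tells me which side of the amide carries the oxygen. An isomer could have the same formula, track serotonin and look close.

So I will open the ale spectra first. Coumaroylserotonin should give 147.044. In this sort of beer I should expect 131.050, the cinnamoyl ion, leaving 192.090 for an amine with one more oxygen than serotonin. In that case, tuning on the vial would give me an excellent assay for the wrong compound.

If I see cinnamoyl, I will optimize 323.1 → 131.05 on extract, try 103.05 and 77.04 for confirmation, and leave the 147.04 channel running. Then I will spike in the reference. A second peak in that channel would dispose of the inherited name. My transitions must also line up with the original feature and be weaker in the controls.

I cannot assume every barley behaves alike, since the evidence is slim. Even if ours fits, I will write "putative oxygenated cinnamoyl-serotonin derivative" and give only relative responses.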